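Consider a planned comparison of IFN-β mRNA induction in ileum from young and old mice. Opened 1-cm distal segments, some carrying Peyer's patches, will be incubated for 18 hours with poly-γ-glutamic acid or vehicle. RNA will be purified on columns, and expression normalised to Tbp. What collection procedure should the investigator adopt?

Any procedure must draw a boundary around a specimen whose edges may no longer be secure. When the excluded edges are also where groups differ, the groups come out falsely alike. Genome software does this when it clips unaligned ends while separating two parental sequences, thereby understating their divergence.

The vulnerable edges of ileum are its villi, which slough into the medium overnight. With this stimulus they can be the only fraction showing induction. Wall samples might thus look flat at both ages, concealing any difference between them.

The investigator should prepare two RNA samples per well. One is the gently rinsed segment. The other is the shed villi, pelleted from medium and cold PBS rinses and lysed immediately. A reasonable first setting is 500 × g for five minutes at 4 °C. Pellet RNA yield and integrity should be compared between groups, in case shedding differs. Because limited evidence points to stronger responses in villi from patch-bearing segments, patch status should be matched within each treated-control pair and across ages.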